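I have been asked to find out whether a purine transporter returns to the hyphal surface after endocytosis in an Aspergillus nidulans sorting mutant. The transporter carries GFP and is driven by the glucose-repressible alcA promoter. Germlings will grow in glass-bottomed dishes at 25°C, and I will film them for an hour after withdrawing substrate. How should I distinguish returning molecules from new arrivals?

My reflex is to stop translation. But then I would be filming traffic in a cell deprived of all protein synthesis, and assuming that the traffic carried on regardless. Whatever I use to isolate an old pool of molecules may also alter its fate. If the return trip stalled, I would see bright endosomes and a dark membrane, and report no recycling in a mutant that might be good at it.

Budding yeast gives me grounds for concern. Cycloheximide abolishes detectable recycling of the permease Fur4 in an ESCRT mutant that otherwise sends it back readily. With the mechanism unknown, I can't say whether Aspergillus will do likewise.

So I will let the promoter do the work. I'll repress with glucose, establish how long the last new transporter takes to reach the surface, and only then add substrate. At washout, one dish gets drug-free medium and its twin gets cycloheximide, with glucose kept in both. I'll compare them at 3, 10, 30 and 60 minutes. Recovery confined to the first would reveal a block, and either way my recycling estimate comes from the dish without drug.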